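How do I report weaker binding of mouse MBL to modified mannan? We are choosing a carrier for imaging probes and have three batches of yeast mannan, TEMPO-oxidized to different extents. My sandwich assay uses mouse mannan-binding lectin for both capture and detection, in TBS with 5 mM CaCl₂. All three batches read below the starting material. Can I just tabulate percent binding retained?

Best answer: First find out how the gap depends on calcium. With the human lectin, 5 mM can shortchange oxidized mannan, and 30 mM or more recovers part of the deficit while native mannan is unaffected. Evidence is limited to that pairing, some lectins seem largely indifferent to oxidation, and no correction factor exists, so test yours directly.

A calcium excess is no protection. At 100 ng/mL and 1.4 mmol/g, carboxylate is just 0.14 µM, so depletion is not the explanation. Local calcium association, screening or a shape change might be.

1. Make 20 mM Tris, 150 mM NaCl and 0.1% Tween-20, pH 7.4, with 5, 30 and 100 mM CaCl₂. Use the matching buffer for capture, washes and detection.
2. Dilute every batch and the starting mannan twofold from 100 ng/mL in each buffer. Go well below 3 ng/mL, where native mannan may still saturate the readout.
3. Include blanks for each buffer, and verify that EDTA in excess of calcium eliminates binding.
4. Calculate R = oxidized concentration / native concentration at the same unsaturated, blank-corrected signal. A falling R with a stationary native curve reveals a buffer-dependent deficit.
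5. Compare at the lowest calcium level where R plateaus, adding levels if needed. Only this remainder is a loss calcium cannot reverse. Tabulate every level for each batch, expecting less signal with heavier oxidation.
6. Compare 30 mM calcium with 5 mM calcium plus 75 mM extra NaCl. These match in ionic strength, so equal recovery suggests general charge screening.

Before attributing the remainder to chain breakage, measure molar mass by size-exclusion chromatography with light scattering, since shifted elution alone does not prove shortening. Remember that R combines capture and detection and is not an affinity per residue. Finally, high calcium is diagnostic, so also measure near 1.2 mM free calcium if your probes are meant for animals.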